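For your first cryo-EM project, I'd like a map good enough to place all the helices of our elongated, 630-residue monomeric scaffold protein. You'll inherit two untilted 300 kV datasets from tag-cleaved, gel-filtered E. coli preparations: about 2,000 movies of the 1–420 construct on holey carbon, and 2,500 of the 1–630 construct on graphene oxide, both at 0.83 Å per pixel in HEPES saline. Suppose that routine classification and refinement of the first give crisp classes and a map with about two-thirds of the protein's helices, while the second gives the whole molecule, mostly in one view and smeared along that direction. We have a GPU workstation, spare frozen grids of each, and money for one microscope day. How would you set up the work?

The short construct seems to have solved two-thirds of my problem, so what I need is more views of residues 421–630. A contaminant is worth a thought when a 46 kDa protein gives crisp classes, but the expected share of helices and a longer molecule from the longer construct argue against it. Merging the datasets might improve the shared region, yet the short particles contain no information about the missing third. More untilted movies on graphene oxide would mostly repeat the view I have.

The usual remedy is to tilt the spare grids. That works best for large particles with enough signal to survive a longer path through ice and extra beam-induced motion. Mine is only about 70 kDa, elongated, without symmetry, and already sitting on a support that adds background. At 40 degrees the path grows by about 30%, so I risk spending our only day collecting new views that align too poorly to resolve helices.

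I also have no evidence that the full-length protein must lie this way, because construct and support changed together. An elongated molecule could easily lie flat on graphene oxide, while most of this same protein behaves well in unsupported ice. I suspect the support, although the extra domain could be responsible, and the full-length protein may fare badly at the air-water interface.

Before booking, I'll freeze 1–630 on plain holey carbon under the conditions that worked for 1–420, making more protein if necessary. I'll give those grids the first two hours of the session and classify the particles live. If I see whole molecules in varied views, they get the rest of the day untilted. Otherwise I'll switch to the spare graphene oxide grids at about 30 degrees. The existing short map will guide interpretation, and success will mean separate, unsmeared helices in the final third.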